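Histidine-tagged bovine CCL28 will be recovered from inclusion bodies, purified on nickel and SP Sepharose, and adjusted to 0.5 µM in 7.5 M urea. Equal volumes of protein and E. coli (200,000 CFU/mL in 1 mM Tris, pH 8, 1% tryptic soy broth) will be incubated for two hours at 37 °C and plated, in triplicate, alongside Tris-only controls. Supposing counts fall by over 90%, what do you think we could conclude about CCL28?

A colony count reports how many bacteria survive everything in the tube. Mixing equal volumes here gives 0.25 µM CCL28 and 3.75 M urea, while the Tris-only control contains neither. The comparison therefore measures their combined effect.

That urea concentration is about 22% by weight per volume, far beyond a trace contaminant. Urea enters cells readily, and at several molar it destabilises proteins and damages the envelope. Concentrations around 1 M already impair E. coli growth, so two hours at 37 °C in 3.75 M could readily reduce counts by 90%. The control may also grow somewhat in the dilute broth, widening the apparent difference. Diluting for plating would not reverse the damage. If CCL28 were entirely inactive, the same result could well appear.

The protein's state adds uncertainty, because it comes from inclusion bodies with no stated refolding step. Its cationic tail might kill without native folding, and submicromolar activity in low salt is plausible, but neither possibility separates it from the solvent. The histidine tag is a much smaller concern, since it is largely uncharged at pH 8 and unlikely to kill at this concentration.

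The only supported conclusion would be that the urea-containing preparation reduces viable counts. The effect could not be assigned to CCL28, and urea alone is a likely sufficient explanation. The protein should be refolded and dialysed or desalted into assay buffer, cleared of precipitate and measured again for concentration. A dose series should then be compared with the final dialysis buffer and, ideally, an unrelated tagged protein prepared in the same way, with counts at time zero to distinguish killing from growth inhibition. A 3.75 M urea control would expose the present problem, but if it kills most of the cells, only removing the urea will make the assay informative.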